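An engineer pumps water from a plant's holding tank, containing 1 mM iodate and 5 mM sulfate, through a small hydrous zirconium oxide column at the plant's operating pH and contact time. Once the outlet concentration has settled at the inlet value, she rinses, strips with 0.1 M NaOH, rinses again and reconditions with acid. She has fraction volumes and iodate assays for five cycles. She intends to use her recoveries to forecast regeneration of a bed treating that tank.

**When does a bench recovery give a poor forecast, and does that apply here?**

It does so when the column is loaded with concentrated pure iodate but will serve a more dilute feed containing sulfate. The former leaves an alkali-resistant residue that the latter largely avoids, perhaps because sulfate competes for those sites. This engineer loaded from the tank itself under operating conditions, so her recoveries apply as measured.

**How should she calculate them?**

For each cycle, the amount bound is Σ(C₀ − C)ΔV, where C₀ and C are the inlet and outlet concentrations and ΔV is the fraction volume. Negative terms stay in because they record displaced iodate. The amount released is the sum of concentration times volume over the strip fractions, collected until release is negligible. Recovery is the amount released divided by the amount bound.

**What should go into the forecast?**

She should use the later cycles for routine operation and quote the first separately, since fresh oxide can return less. Values near 100% are reasonable and need no deduction for trapped iodate. An iodine assay of the solid can confirm any shortfall.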